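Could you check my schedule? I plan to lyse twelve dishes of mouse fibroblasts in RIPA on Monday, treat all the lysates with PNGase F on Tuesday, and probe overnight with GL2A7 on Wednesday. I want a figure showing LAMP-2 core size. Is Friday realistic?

Friday depends on your detector recognising an altered target, and a narrow detector can read unfamiliar forms as absent. Standard genome repeat searches, for instance, find scattered elements and short repeating units but overlook long tandem arrays. If your antibody overlooks stripped LAMP-2, you could spend all twelve lysates on what looks like a failed transfer.

GL2A7 can give a blank lane after PNGase F, probably because binding depends on glycosylation. Not every lab sees this, so pilot one spare lysate this week. Include a mock without enzyme, and probe the digest for LAMP-1 with C54H11. If the mock is normal and LAMP-1 shifts while LAMP-2 vanishes, order a cytoplasmic-tail antibody for your LAMP-2 isoform. Set the date once you have an antibody that shows the 40–50 kDa product.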